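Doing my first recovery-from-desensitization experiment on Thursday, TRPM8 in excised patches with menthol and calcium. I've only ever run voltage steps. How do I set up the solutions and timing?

Use inside-out patches and a paired-pulse protocol, just like recovery from voltage inactivation but with solution switches. The main catch is that TRPM8 runs down after excision as PIP2 is lost, so I'd include 25 to 50 µM diC8-PIP2 in every bath solution.

Use 140 mM NaCl and 10 mM HEPES at pH 7.4 on both sides. Add 1 mM EGTA for the pipette and wash. Make a test solution of wash plus 500 µM menthol, and a desensitizing solution with the same menthol, 100 µM calcium and no EGTA. Match the solvent throughout and keep the temperature steady, since cooling activates TRPM8.

Hold at +60 mV and give 2-second test pulses until responses are stable. Apply the desensitizing solution until the current plateaus, initially 30 to 60 seconds, then wash and test again. Try waits of 5, 15, 45, 120 and 300 seconds in shuffled order, desensitizing afresh each time. Plot the fraction of lost current recovered against the wait and fit an exponential. Run the same timing without calcium to measure rundown.

Supplied PIP2 can mask desensitization caused by lipid depletion. If you see little, lower it, or switch to whole-cell with 2 mM MgATP if resynthesis is your interest.

On Wednesday, trigger the valves from your acquisition software and time the exchange using an open pipette and diluted saline.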